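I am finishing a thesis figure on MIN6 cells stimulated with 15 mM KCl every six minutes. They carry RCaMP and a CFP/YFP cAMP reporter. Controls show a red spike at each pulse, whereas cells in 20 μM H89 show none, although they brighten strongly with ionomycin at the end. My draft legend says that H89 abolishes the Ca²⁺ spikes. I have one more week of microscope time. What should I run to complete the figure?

Image the high-affinity indicator YC-Nano50 alongside RCaMP in sister dishes, with and without H89, before keeping that legend. Those dishes must lack the cAMP reporter, because it uses the same CFP/YFP channels.

Under H89, MIN6 cells can go on spiking with no visible RCaMP response. Affinity is the likely explanation. The bound fraction is approximately Cⁿ/(Kdⁿ + Cⁿ), where C is Ca²⁺ concentration and Kd is near 1 μM for early RCaMPs or 50 nM for YC-Nano50. With n set to 2, an illustrative spike from 50 to 150 nM uses about 2% and 40% of their respective ranges. Your ionomycin response shows only that RCaMP sees large rises.

Organize the week as follows.

1. Prepare your original reporter combination and the new dishes from the same passage.
2. Run each with and without H89 on your six-minute schedule, adding buffer-only exchanges. Keep imposing pulses, since kinase inhibitors can disturb spontaneous oscillations.
3. Introduce H89 ahead of the first pulse and restore it whenever you wash.
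4. Subtract background, calculate YC-Nano50's yellow/cyan ratio, and normalize both that ratio and RCaMP intensity to baseline. Make sure each reports every control pulse.
5. Identify control and treated spikes from YC-Nano50. Each must align with a pulse, fall back afterward, and exceed the buffer-only change.

If only YC-Nano50 responds, write that spikes persist under H89 but go undetected by RCaMP, as measured in parallel cells. If neither does, establish that YC-Nano50 is not already saturated at rest, then write that no spikes were detectable.

Show RCaMP too, since it distinguishes larger rises. Similar YC-Nano50 peaks cannot establish equal amplitudes, given its saturation and Ca²⁺ buffering. The evidence for this behavior is thin, and your uncalibrated traces will not measure shrinkage, exclude direct interference with RCaMP, or prove that H89 acts through PKA.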